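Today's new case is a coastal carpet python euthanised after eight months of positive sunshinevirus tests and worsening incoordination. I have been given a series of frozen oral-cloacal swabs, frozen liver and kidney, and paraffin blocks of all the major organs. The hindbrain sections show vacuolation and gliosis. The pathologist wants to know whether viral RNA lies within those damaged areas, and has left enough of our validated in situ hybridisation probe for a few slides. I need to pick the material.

The request is about where viral RNA sits, and nothing has to grow for me to answer it. That makes the hindbrain block the right material.

I would hesitate over brain if I had to recover live virus from a python infected this long. Lesions are a poor guide to culture success, and I would then use the filtered swab with the highest qPCR load, plus pooled liver and kidney. But hybridisation does not depend on infectivity, and neither a swab nor a kidney can tell me what is inside a brain lesion.

So I'll proceed in the ordinary way. I'll cut consecutive sections through the affected hindbrain, stain one with haematoxylin and eosin, and probe its neighbour. The run will include known positive tissue, uninfected python brain, an irrelevant probe and a check on RNA preservation. Then I'll map any signal against the damage. Signal there would place viral RNA in the lesion without proving it infectious. Its absence would leave earlier infection of that site possible.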